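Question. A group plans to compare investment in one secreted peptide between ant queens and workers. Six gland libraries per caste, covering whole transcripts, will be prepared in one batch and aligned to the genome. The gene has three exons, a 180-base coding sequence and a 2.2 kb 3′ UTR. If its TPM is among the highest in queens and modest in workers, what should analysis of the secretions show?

Model answer. A batch effect is the obvious objection, but both castes are processed together.

More important is that the signal is gathered from much more than the thing of interest. Other contributors inflate such a signal, and if they vary between groups, they can imitate a biological difference. The S9.6 antibody illustrates this: intended to detect DNA:RNA hybrids, it also binds double-stranded RNA, which can increase in the very mutants expected to have more hybrids.

Here, over nine tenths of the transcript is untranslated. If those bases attract disproportionate coverage, the queens' TPM overstates their coding RNA, and a supposed major queen product could prove scarce in both castes. Whether such an excess differs by caste would have to be checked.

TPM alone therefore supports no firm prediction. Some short-peptide genes have most reads in a long 3′ UTR and few in the coding sequence, and the cause is unknown. For each library, divide aligned coding bases by coding length, divide by the summed depths of all coding genes, and multiply by a million. Rerank, and view coverage in each caste. Expect a prominent queen peptide only if the high rank survives, and test that by mass spectrometry.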